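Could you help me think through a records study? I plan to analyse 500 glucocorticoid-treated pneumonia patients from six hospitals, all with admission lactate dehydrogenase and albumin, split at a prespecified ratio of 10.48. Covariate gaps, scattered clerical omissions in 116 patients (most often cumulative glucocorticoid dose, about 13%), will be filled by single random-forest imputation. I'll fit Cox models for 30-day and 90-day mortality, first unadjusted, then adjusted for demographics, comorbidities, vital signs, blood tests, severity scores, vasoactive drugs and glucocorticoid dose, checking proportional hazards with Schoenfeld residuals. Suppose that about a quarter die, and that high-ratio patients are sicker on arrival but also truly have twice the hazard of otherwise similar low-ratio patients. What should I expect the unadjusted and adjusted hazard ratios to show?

I start by picturing the two proteins as the patient arrives. Lactate dehydrogenase is leaking from injured cells, while albumin is escaping through inflamed capillaries and being made more slowly. Both change over hours to days, so an admission sample should still reflect the illness at presentation. While the tube waits or travels, damaged red cells could release extra enzyme. That would have to push many patients across 10.48 to erase a twofold effect, and laboratories routinely flag haemolysis, so I expect only slight dilution.

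Next I follow the patient onto the ward. If cumulative glucocorticoid dose keeps accruing after admission, survivors get more time to accumulate it, and adjusting for it would partly adjust for the outcome. Vasoactive drugs started days later could likewise absorb some of the deterioration that the ratio predicts. Nothing here says they were recorded that way, so I would simply define both by exposure up to admission. The severity scores overlap with the ratio too, but the stipulated doubling is among otherwise similar patients, so that overlap should mainly cost precision.

Then I consider the patient whose record has a gap. Single imputation treats an estimated value as known, but these omissions are clerical, affect at most about 13% of any covariate, and leave the ratio untouched. Any residual confounding or overconfidence should be small.

I would therefore expect the unadjusted hazard ratio to exceed 2, perhaps roughly 2.5 to 3.5 depending on how much sicker the high-ratio group is, and adjustment to bring it back to about 2. With around 125 deaths, a rough 95% interval would be 1.3 to 3.1. If hazards are proportional, both time points should show this pattern, with a wider interval at 30 days because fewer deaths have occurred.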